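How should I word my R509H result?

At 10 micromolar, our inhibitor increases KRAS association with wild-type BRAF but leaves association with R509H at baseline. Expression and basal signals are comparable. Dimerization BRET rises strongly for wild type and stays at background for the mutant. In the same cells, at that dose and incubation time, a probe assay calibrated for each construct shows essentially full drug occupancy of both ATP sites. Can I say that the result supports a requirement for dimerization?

Best answer: The standard reading is that a response lost in an interface mutant needs dimers, and its weakness is that the mutation may also loosen drug binding. That matters when the dose fills the wild-type pocket but leaves much of the mutant empty, as can happen with type I inhibitors and R509H.

Your probe assay shows that both proteins are saturated under the conditions of the readout. Any difference in affinity therefore cannot explain the missing response, and you do not need purified-protein binding constants to interpret it. You have also shown that the mutant fails to dimerize at this dose.

Go ahead with the ordinary comparison. Subtract each construct's vehicle signal from its treated signal, compare those unnormalized changes across independent replicates, and show expression, occupancy and dimerization alongside them.

You can write, "R509H abolished inhibitor-induced dimerization and KRAS association despite full drug occupancy, supporting a requirement for dimerization." Keep that statement tied to the compound and concentration you tested.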